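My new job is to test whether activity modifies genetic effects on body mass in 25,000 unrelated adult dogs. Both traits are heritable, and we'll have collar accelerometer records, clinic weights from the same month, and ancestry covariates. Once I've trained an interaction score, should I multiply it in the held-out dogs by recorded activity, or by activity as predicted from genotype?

Owners exaggerating their walks would be the standard objection, but the collars dispose of that.

What bothers me is that influence could run either way between these traits. An explanatory variable that is partly made from the response brings a copy of the answer into the model.

If mass changes how some genetic value g affects activity, the collar records contain g × mass. My interaction score would learn g, leaving about g² × mass in the product. I'd get an inflated coefficient and credit exercise with an interaction that belongs to weight. Robust standard errors would leave that estimate where it was.

I'll take the second option, using an additive activity score trained in the discovery set, provided it predicts activity well. Recorded activity stays as a main effect, beside the additive and interaction scores for mass. Then I'll redo both scans with the traits exchanged and correct for two tests. The score costs power, and I can't assume calibration in dogs, so before interpreting either direction I'll simulate null and one-way interactions on our genotypes.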